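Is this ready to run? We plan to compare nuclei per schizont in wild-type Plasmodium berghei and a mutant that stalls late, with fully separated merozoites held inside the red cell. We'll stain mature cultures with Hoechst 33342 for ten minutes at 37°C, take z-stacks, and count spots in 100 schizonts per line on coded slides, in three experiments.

With any stalled cell, ask whether your readout could turn positive before the event you care about. If so, it will exaggerate progress, much as gut bacterial totals recover in antibiotic-treated mice before a transplanted community has taken hold.

In Plasmodium, that risk arises when the arrest precedes segmentation. Chromosome sets may then form distinct spots within a shared envelope, disguising a failed final nuclear division.

Your mutant, however, has already made separate merozoites. The last division accompanies segmentation, so it is over, and each nucleus holds one genome. The same is true of your mature controls. Run the plan as written, and report the spots as nuclei.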